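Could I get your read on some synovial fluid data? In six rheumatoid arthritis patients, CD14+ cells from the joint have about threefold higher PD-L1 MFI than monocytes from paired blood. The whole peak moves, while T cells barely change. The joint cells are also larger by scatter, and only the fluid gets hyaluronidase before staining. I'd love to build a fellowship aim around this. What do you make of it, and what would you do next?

It's plausibly real, since inflamed joints contain cytokines that induce PD-L1. However, larger cells have more autofluorescence, surface area and often Fc binding, which unchanged T cells don't control for.

On the next few pairs, treat blood with and without hyaluronidase, and include Fc block, a viability dye, and FMO and isotype controls for each compartment. Joint cells rich in the Fc receptor CD64 may bind antibody despite routine blocking, which an FMO can't reveal, so check whether adding purified human IgG to the block shrinks the shift. Compare background-subtracted PD-L1 in cells of similar scatter. You can try that size matching on your existing files today.

If the difference survives, culture blood monocytes overnight in 10 to 20% cell-free synovial fluid, with and without a JAK inhibitor, and test whether blocking PD-L1 on sorted joint cells increases T cell responses. I'd build the aim around what induces it and whether it restrains T cells, since elevated expression alone won't be very novel.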